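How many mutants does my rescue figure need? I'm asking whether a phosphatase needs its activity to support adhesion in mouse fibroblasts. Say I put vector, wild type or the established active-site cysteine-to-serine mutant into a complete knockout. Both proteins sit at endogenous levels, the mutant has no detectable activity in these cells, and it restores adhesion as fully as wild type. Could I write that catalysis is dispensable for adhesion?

Best answer: A point mutation can damage more than an enzyme's chemistry, so a dead mutant that fails to rescue can be hard to interpret. RNase L is the cautionary case, albeit on the strength of a single variant. Its nuclease-dead R667A doesn't restore suppression of migration, while the apparently inactive Y312A does. After a failure like that, you would compare mutants disabled in different ways, check their levels and activity, and try a catalytic-domain deletion in knockout cells.

In your scenario, though, the dead mutant rescues. Whatever else the substitution might disturb, the protein still does everything adhesion requires. There is no endogenous enzyme to supply the missing activity, you have assayed the mutant in the relevant cells, and it isn't overexpressed. You have no failed rescue for extra constructs to explain.

Show the three conditions across independent replicates, together with the expression blot and activity assay. Then go ahead and write that phosphatase activity is dispensable for adhesion in these fibroblasts.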